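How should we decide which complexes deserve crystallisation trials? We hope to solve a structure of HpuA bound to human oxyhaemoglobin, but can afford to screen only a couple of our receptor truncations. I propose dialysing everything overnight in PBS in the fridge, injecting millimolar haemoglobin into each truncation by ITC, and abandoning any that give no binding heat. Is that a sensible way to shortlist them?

Dialyse the haemoglobin and every truncation with 1 mM β-mercaptoethanol before shortlisting. Without reductant, a night's dialysis can erase binding between concentrated human oxyhaemoglobin and one HpuA version, even when chilled, so you risk abandoning good constructs. Which protein deteriorates is unresolved, and the fix comes from experience rather than formal comparison.

Subtract haemoglobin-into-dialysate blanks. Alternatively, gel-filter both proteins and immediately titrate receptor into dilute haemoglobin, with its own blank. Repeat any unprotected negative using fresh, protected samples of both, and check persistent negatives by pull-down on undialysed material before discarding them.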